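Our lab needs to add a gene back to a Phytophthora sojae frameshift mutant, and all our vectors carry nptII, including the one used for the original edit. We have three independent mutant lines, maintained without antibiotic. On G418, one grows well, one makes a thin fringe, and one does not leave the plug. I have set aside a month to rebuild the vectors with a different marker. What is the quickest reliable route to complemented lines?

Keep your vectors and reuse G418 on the line that does not grow, once it passes two checks. Rebuilding is probably unnecessary, because incoming nptII still works when the old copy is completely silent. Set aside both growing lines, as even a fringe warns of abundant false positives.

First, confirm complete shutdown. The line should show no growth at 50 μg/ml, tested beside wild type and your resistant line. RT-PCR should detect actin but no nptII, while detecting both in the resistant line. Retained nptII DNA is acceptable.

Second, run a transformation without plasmid. Require empty G418 plates and healthy regeneration without drug. This approach has had little testing, so that control is your assurance. If it fails, subculture and retest, or move to oxathiapiprolin selection.

Then deliver fresh nptII plasmid with a complementing construct recoded synonymously at the old guide sites. Select at 50 μg/ml and repeat the control. Genotype single-zoospore isolates, and measure the restored transcript against wild type before scoring phenotypes.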